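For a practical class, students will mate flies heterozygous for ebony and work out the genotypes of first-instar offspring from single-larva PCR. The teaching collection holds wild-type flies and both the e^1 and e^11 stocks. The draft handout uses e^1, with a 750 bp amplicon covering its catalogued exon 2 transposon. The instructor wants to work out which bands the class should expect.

Flanking the annotated insertion assumes that e^1 alters the product, yet it can amplify at normal size. Both chromosomes then yield 750 bp, so every larva looks wild type and three quarters are misclassified. Outcomes vary among labs, so check dark homozygous adults first.

A real deletion subtracts its length. In e^11, which lacks detectable Ebony protein despite elevated mRNA, about 500 bp is missing. Locate and flank that deletion. Wild type then gives length L, mutants give about L − 500, and heterozygotes give both, which you should confirm with known carriers.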